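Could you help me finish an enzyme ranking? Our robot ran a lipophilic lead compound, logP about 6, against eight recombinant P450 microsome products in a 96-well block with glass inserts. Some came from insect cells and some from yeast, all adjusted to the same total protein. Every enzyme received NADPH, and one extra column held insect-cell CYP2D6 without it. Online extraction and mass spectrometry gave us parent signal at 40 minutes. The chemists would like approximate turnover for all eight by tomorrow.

Send the chemists parent recoveries, if your calibration allows, and mark turnover as undetermined for seven enzymes. Only CYP2D6 has its own control. Non-metabolic loss of a compound this hydrophobic can vary by tens of percentage points among preparations, and glass inserts and equal protein do not prevent that. An inactive enzyme could come first, so do not circulate even a rough ranking.

Set up the next run this way:

1. Give all eight products replicate wells with and without NADPH. This change matters most. Add microsome-free wells and non-expressing insect and yeast microsomes with NADPH to reveal host activity.
2. Sample at zero, at several early times and at 40 minutes. Compare the zero samples with the amount dispensed to detect immediate loss.
3. Minimize contact with plastic tips and collection plates, and extract every well identically. An acetonitrile quench does not guarantee full recovery.
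4. For each product, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Label differences within well-to-well scatter as unresolved.
5. Wherever background or scatter rivals depletion, rely on metabolites, measured by LC-MS against authentic standards. Check the dosing stock for those same compounds. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Treat it as a minimum, since products can be missed or adsorbed.
6. Rank rates using only the interval in which product accumulates linearly. Preparations can plateau at different times.
7. Check that products roughly match depletion, and report any large shortfall as unexplained loss. List measured and nominal drug concentrations together.

There is too little evidence to predict which preparations will lose the most, so no standard correction can rescue the first block. Your new cofactor-free wells will show whether recoveries are equal enough to share a control in future.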